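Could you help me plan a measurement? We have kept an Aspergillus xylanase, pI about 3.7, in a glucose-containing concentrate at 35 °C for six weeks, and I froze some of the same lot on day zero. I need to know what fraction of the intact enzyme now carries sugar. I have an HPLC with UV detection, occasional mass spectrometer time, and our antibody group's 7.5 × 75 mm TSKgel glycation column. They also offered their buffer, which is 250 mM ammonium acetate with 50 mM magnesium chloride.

Borrow their boronate column, but make your own buffer. Theirs can retain an acidic enzyme that carries no sugar, inflating your answer.

1. Remove free glucose from both samples by size exclusion.
2. Prepare 100 mM ammonium acetate (7.71 g/L), adjusted to pH 8.6 with sodium hydroxide. Leave out the magnesium.
3. At 0.8 mL/min and 40 °C, load for 6 minutes and elute for 10 with that buffer plus 400 mM sorbitol. Clean for 5 minutes with 100 mM acetic acid, then re-equilibrate.
4. Spend most of your effort repeating both samples at several ammonium acetate concentrations. Keep whichever gives the least day-zero binding while replicates still agree.
5. Make sure extra sorbitol releases nothing more, since stranded protein lowers the result.
6. Report bound / (bound + flow-through) for both samples, using blank-corrected areas at 280 nm.

This recipe comes from a single enzyme and column type, so use your mass spectrometer time on both fractions. Consider raising the salt only if substantial glycated enzyme (+162 Da per glucose) flows through. Look also for unglycated storage products in the bound peak, which subtracting day zero cannot correct.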